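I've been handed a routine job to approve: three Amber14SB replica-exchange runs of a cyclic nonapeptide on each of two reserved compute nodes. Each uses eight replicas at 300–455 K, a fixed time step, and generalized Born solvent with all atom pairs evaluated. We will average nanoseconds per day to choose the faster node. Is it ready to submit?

Competition from other users would be my first worry, but the nodes are reserved.

I also notice that the triplicates have identical settings, so a tight spread could conceal a dependence on those settings. Brain imagers meet this when a fixed denoising seed makes an arbitrary pipeline ranking look solid. With a ring like mine, the danger is that neighbouring ψ angles must flip in concert, leaving all the runs in one basin even at 455 K. Someone judging structures might then wrongly accuse the solvent model.

That could well happen in these runs. To mislead me, however, the basin would have to affect what I'm measuring. Every step evaluates the same atom pairs and advances the same interval, whatever shape the ring takes, so a trapped peptide costs essentially the same to simulate. I'll submit the job unchanged, average the three timings per node, and pick the faster one.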